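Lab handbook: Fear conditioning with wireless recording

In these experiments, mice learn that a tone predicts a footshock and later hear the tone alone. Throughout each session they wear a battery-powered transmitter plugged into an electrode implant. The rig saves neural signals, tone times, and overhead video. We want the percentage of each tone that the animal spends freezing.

The usual practice is to tune a motion threshold to hand scores, but both can be wrong together. Even an adult male may rest the transmitter on the floor or wall, nose down or head tilted, and then nobody can tell freezing from rest. Establish that freezing is scorable before implanting the cohort.

1. Weigh the transmitter, battery, connector, and cement together, because the neck carries them all. Choose the lightest, lowest, best-centered build.
2. Film habituated, unconditioned mice for a full session with and without it. Include a side view, since propping can be invisible from above.
3. Compare locomotion, immobility, and propping time. If the device causes propping or adds immobility beyond daily variation, lighten or support it and repeat. Reviewing posture afterward cannot recover the distinction.
4. Calibrate once posture is normal. Confirm low baseline immobility that rises with conditioned tones. Report doubtful time separately, and count it both ways to expose its influence.
5. If doubtful bouts stay common, measure freezing in a separate, device-free cohort under the same protocol, and align recordings to tones.

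These precautions rest on thin evidence. No safe weight is established, so pilot each build.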